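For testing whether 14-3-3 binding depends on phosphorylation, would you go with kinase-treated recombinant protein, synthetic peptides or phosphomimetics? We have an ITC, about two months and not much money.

I'd use synthetic peptides, which give you defined phosphorylation and suit ITC. Skip phosphomimetics, since aspartate and glutamate usually fail to support 14-3-3 binding.

1. Order matched phosphorylated and unphosphorylated peptides now, allowing three to four weeks. Get about 5 mg each at 95% purity, 11 to 15 residues centred on the site, with a tyrosine for quantification.
2. Dialyse 14-3-3 into 25 mM HEPES pH 7.5, 150 mM NaCl. Dissolve the peptides in the dialysate and recheck the pH, as residual TFA causes spurious heats.
3. Titrate 0.5 to 1 mM peptide into 50 µM 14-3-3 monomer at 25 °C, including a peptide-into-buffer control.

Kinase-treated protein is better if the site is unknown or binding needs two distant sites. A pull-down with and without lambda phosphatase tests that cheaply.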